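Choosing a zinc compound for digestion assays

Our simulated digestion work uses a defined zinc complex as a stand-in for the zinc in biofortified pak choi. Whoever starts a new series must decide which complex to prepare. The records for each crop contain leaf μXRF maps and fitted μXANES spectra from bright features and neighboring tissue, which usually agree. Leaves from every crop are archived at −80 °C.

1. Choose the complex from a bulk XANES fit of archived leaves, measured frozen, because digestion acts on the whole leaf's zinc.
2. Do not substitute agreement between bright features and their neighbors. Neighbors with usable spectra may also be enriched, leaving most zinc unexamined and your assay modeling the wrong ligand.
3. Refit the bright features with the bulk fit's standards and calibration. If they differ from bulk, exclude preparation damage, then follow the bulk result.
4. Mark any choice made without bulk data as provisional, since solubility estimates depend on it.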